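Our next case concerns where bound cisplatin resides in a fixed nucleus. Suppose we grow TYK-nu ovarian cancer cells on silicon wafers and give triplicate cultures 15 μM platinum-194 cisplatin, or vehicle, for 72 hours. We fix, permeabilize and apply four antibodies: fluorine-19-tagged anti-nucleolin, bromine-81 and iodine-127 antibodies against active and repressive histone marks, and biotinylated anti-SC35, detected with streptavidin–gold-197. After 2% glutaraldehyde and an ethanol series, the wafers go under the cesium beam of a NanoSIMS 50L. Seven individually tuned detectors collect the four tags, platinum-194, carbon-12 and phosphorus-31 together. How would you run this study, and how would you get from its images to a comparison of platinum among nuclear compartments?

If I ended up wrongly placing platinum in speckles, I would first suspect gold leaking into its channel. But masses 194 and 197 are easily resolved, and gold adducts are heavier still. Any leakage or label-derived molecular ion would also appear in the stained vehicle cells, so this is unlikely to fool me.

What vehicle cells cannot reveal is drug-induced damage. This exposure could kill many cells and reorganize the remaining nuclei, so I would exclude condensed or fragmented ones and describe the result as applying to intact, attached cells. Processing also removes free drug unseen, but that hardly matters when my target is bound platinum.

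I would run the study as designed, tuning the detectors on standards, implanting cesium to steady yield and collecting serial planes with identical settings. After dead-time and drift correction, I would outline nuclei using phosphorus and segment nucleoli, speckles and both chromatin classes from their tags, without consulting platinum. For each compartment I would calculate raw platinum counts per voxel, subtract the matching vehicle background, and check platinum-to-carbon ratios for yield differences. I would then report enrichment over each nucleus's mean and each compartment's share of sampled nuclear platinum, summarized by culture.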